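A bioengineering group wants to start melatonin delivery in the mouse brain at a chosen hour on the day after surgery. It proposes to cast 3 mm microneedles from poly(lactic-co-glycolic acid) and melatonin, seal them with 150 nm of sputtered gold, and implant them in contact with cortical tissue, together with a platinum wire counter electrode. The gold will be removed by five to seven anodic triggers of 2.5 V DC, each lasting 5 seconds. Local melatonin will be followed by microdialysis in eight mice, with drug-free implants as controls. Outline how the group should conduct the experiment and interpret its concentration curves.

Let's start with the seal. Gold is inert at rest, but dissolves as chloride complexes when driven to roughly a volt positive in tissue fluid. Could nearby neurons open it early? Their extracellular signals are brief and at most a few millivolts, hundreds of times too small, so we can dismiss that. Pinholes or insertion cracks are more credible leaks, but they would need to expose appreciable polymer, and the pre-trigger dialysate will reveal them.

Next, is the trigger sufficient? Removing 150 nm of gold takes roughly 0.4 coulombs per square centimetre, or about 15 mA per square centimetre over our 25 to 35 seconds. That is plausible at 2.5 V, and partial removal is enough to start release. Some electrolysis and local irritation will accompany it. These could alter probe recovery, but are unlikely to imitate a sustained rise in specifically assayed melatonin.

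We also need to watch placement, because mouse cortex is only about 1 mm thick. Fully inserted 3 mm needles will reach deeper structures, so we should set the depth deliberately and put the probe beside the drug-bearing surface.

We can therefore proceed, first confirming sealing and triggering in artificial cerebrospinal fluid at 37 °C. We implant the device, counter electrode and a calibrated probe at fixed spacing, then collect several baseline fractions the next day. At the chosen hour we trigger while recording current, and collect fractions every 10 to 20 minutes for several hours for LC-MS/MS. Drug-free controls receive identical pulses at the same clock time, accounting for endogenous melatonin and stimulation effects. Afterwards we check the coating and histology. We expect a low baseline, then a rise only with loaded implants, followed by sustained release from the polymer. After correcting for tubing delay, that indicates triggered onset, with the curve's shape reflecting release, diffusion and clearance together.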